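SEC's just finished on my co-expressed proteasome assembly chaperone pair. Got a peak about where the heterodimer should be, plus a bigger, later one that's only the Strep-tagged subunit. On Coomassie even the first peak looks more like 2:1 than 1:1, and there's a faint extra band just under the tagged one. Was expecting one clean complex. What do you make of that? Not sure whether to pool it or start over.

Don't start over. You most likely have your heterodimer plus excess tagged subunit, which is normal when the tagged partner expresses better, because the resin captures it whether it is paired or not. Keep the first peak's fractions separate and on ice for now, and leave out the later peak.

The apparent 2:1 is probably free subunit overlapping the complex, possibly as a homodimer of similar size. It could also be staining, since Coomassie intensity roughly follows mass and varies between proteins. Divide each band's intensity by its molecular weight, using a lightly loaded lane. A real 2:1 complex is less likely.

The quickest test is a gel of every fraction across the first peak. If the tagged subunit becomes more dominant towards the back, it is overlap, so pool the front and middle and rerun that, loading no more than 0.5 mL on a 24 mL column. If the ratio stays constant, SEC-MALS or native mass spectrometry should settle the stoichiometry. If the rerun produces a substantial new free-subunit peak, the complex is dissociating, so keep it concentrated and try about 150 mM salt with 5% glycerol.

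The faint band is probably slightly clipped tagged subunit. A positive anti-Strep blot would support that, although a negative one could just mean the tag was lost. Mass spectrometry on the excised band will distinguish it from a host contaminant. Compare a fresh sample with one left overnight in the fridge, and if the band grows, add protease inhibitors and snap-freeze aliquots promptly.

A narrow pool with a trace of that band is fine for pull-downs and initial activity tests. For crystallography or quantitative binding, add an anion exchange step with a shallow salt gradient, which often separates homodimer from heterodimer. Next time, move the Strep tag to the limiting partner, or put a His tag on it and use both affinity steps, so that you select for the complex.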